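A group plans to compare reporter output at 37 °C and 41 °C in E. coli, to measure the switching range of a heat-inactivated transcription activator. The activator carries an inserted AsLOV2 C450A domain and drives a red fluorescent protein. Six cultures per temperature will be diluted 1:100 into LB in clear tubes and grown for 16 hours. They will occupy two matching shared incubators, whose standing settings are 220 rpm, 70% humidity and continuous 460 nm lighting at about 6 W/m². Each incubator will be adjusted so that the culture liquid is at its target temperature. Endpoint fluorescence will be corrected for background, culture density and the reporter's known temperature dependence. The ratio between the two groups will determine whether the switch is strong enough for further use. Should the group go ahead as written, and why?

The comparison works if temperature is the only thing setting the activator's state, so let's see what else could. We have covered liquid temperature, culture density and the reporter's own temperature response. Sixteen hours takes us into stationary phase, which could compress the range, but carried-over reporter is diluted a hundredfold and an endpoint is reasonable for a practical screen.

That leaves the lighting, since 460 nm is close to the absorption peak of the LOV domain's flavin. We might dismiss it because C450A cannot form the cysteine adduct that drives normal photoswitching. However, the mutant still binds flavin and absorbs blue light. Without that cysteine, the flavin can be photoreduced to a semiquinone, which can mimic the lit state, and can generate reactive oxygen that damages the surrounding protein.

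Is 6 W/m² too weak to matter? That depends on how photoreduction and damage compete with reoxidation and new synthesis. In a dense overnight culture, oxygen runs low and synthesis slows, so we can't assume recovery wins. Clear tubes offer no protection, and shaking keeps bringing cells to the lit surface.

Would matching incubators cancel the effect? They would only if light changed output by the same factor at both temperatures. Here, light and heat act on the same domain. If light partly disables the activator at 37 °C while output at 41 °C is already near its floor, the ratio shrinks and we could reject a good switch. Neither six replicates nor our corrections would reveal that.

So we shouldn't go ahead quite as written. We should run the same experiment in darkness, wrapping the tubes in foil since the incubators are shared, with the caps still able to vent, and set the liquid temperatures using wrapped tubes. I can't say that light would definitely distort this construct's ratio, but I'm confident that the dark comparison is the sounder measure of its thermal range.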